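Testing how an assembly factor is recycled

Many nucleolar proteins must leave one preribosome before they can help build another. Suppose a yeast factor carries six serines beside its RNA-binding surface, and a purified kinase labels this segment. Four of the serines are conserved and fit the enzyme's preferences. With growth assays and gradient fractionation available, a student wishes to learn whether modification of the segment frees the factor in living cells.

The student should make the four-site alanine mutant, overlapping pairs within it and the six-site mutant together, comparing each with wild type. Defects need not grow with substitution number. Removing the main targets can trap a factor, while further changes can free it again, probably by weakening its hold on the particle. Screening with the six-site mutant alone therefore risks a false negative.

The most strongly retained variant deserves further study. Such reversals are sparsely documented, so a healthy six-site mutant should be checked for continued release after kinase depletion.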